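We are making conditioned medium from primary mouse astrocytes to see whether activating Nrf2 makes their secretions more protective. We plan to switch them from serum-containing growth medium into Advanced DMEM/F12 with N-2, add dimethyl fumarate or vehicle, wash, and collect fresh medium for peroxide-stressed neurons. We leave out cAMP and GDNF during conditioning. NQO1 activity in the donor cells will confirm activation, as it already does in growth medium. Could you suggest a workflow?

The detail that stands out is the switch to Advanced DMEM/F12. In human astrocytes, this base can raise Nrf2 activity even without cAMP, GDNF or neurons, and Keap1-directed drugs can lose their entire effect in co-cultures grown in it. If your cells behave similarly, both donor groups will already be activated, and the drug will give roughly no induction. You could then wrongly conclude that Nrf2 contributes nothing to protection. The evidence is sparse and comes from human cells, so check yours before collecting batches.

1. Plate mouse astrocytes at conditioning density in growth medium, your proposed medium and Neurobasal with B-27. Match the planned time in each.
2. Add vehicle or dimethyl fumarate at your validated dose, with 40 µM as a reference point. Assay NQO1 at about 30 hours, within the linear range.
3. Divide each vehicle activity by the growth-medium vehicle activity to obtain B. Divide treated by vehicle within each medium to obtain F. A large B with F around 1 suggests that the response is saturated.
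4. Establish that any baseline increase disappears with mouse Nrf2 siRNA but persists with a non-targeting control, since other pathways also regulate NQO1.
5. If it is saturated, switch bases before adjusting supplements or adding flasks. Look for B near 1 with F preserved. Neurobasal with B-27 is the leading candidate, although its support comes from a formulation with 20 mM added KCl.
6. Confirm that your neurons differentiate and stay healthy in the chosen formulation, and that donor induction lasts through washing and collection.
7. Pilot the transfer, including medium processed in cell-free wells, and size the main experiment from that effect and variance.

Medium-driven Nrf2 activity might also make vehicle-conditioned medium look unusually protective. That possibility is untested, but medium from Nrf2-depleted donors would help you examine it.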